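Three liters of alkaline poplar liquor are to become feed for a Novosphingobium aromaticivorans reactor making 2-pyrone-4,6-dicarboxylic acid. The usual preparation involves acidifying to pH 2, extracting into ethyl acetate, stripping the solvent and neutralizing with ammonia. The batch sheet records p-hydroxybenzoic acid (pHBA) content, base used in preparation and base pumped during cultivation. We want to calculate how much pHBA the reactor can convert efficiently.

Neutralizing P moles of pHBA alongside A equivalents of other acids takes P + A moles of ammonia. Ammonium per pHBA is thus R = 1 + A/P. At loading C, with pH control adding b per pHBA, ammonium reaches C(R + b).

Staying under roughly 100 mM requires C < 100/(R + b). Measure b, provisionally using 0.6. Crude oil, with R around four, permits only about 20 mM, whatever extra aromatics it offers.

Therefore shrink A by extracting at pH 5.5 and back-extracting into plain water. With R near one, about 60 mM follows, although anything above 50 mM needs testing.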